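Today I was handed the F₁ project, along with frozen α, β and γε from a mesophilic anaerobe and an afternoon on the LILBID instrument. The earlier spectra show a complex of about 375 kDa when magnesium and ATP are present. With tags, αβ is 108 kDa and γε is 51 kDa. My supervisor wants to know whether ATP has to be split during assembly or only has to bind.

The obvious move is to swap in AMP-PNP, but I couldn't interpret a failure. That analogue can give only α₂β₂γε even when hydrolysis is unnecessary, apparently because the third pair is particular about what occupies the nucleotide site.

So I need five tubes: ATP, ADP, ATPγS, AMP-PNP and a blank. I'll use 3:3:1 α:β:γε, with 2 mM MgCl₂ and 2 mM nucleotide where included, for an hour at 4 °C. Rings in ADP would show that binding suffices.

My ladder is 51 + 108n, or 159, 267 and 375 kDa. I'll mark charges one to five, plus ε loss. Nucleotide and magnesium must stay in the ammonium acetate, and desorption must be gentle. Each tube gets its own verdict, and a missing 375 counts only if ATP shows it at matching settings.

I'll pursue absences with gel filtration and δ binding, then compare activity with cell-made enzyme. Other labs' findings don't all agree, so I must check whether AMP-PNP really stops at 267 here. Even then, I could be looking at a fragile ring's remains.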